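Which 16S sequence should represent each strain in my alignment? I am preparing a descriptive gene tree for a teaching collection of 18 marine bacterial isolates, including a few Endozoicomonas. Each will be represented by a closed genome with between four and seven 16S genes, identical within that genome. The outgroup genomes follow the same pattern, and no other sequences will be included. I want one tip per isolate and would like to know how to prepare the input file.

Take any one copy from each genome.

The choice needs more care when a genome carries divergent 16S copies, as can happen in Endozoicomonas. Mixing those could make sequences cluster by copy instead of by organism, so sorting them and keeping the dominant type is a reasonable, though unproven, precaution. In your collection, the copies within each genome are identical, and closed genomes let you see them all. Whichever you pick, the alignment will be the same.

Extract one full-length gene per genome, put all the sequences in the same orientation and label them by isolate. Add the outgroups, align with MAFFT and inspect the result. Then infer your gene tree as usual, for example by likelihood under GTR with gamma rates and 1,000 bootstraps.

Claiming host-specific clades would be a separate job. In large Endozoicomonas datasets, tree methods disagree widely even with one copy type, so such claims need agreement among likelihood, parsimony and Bayesian trees. For your descriptive tree, skip the sorting and use one copy per isolate.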